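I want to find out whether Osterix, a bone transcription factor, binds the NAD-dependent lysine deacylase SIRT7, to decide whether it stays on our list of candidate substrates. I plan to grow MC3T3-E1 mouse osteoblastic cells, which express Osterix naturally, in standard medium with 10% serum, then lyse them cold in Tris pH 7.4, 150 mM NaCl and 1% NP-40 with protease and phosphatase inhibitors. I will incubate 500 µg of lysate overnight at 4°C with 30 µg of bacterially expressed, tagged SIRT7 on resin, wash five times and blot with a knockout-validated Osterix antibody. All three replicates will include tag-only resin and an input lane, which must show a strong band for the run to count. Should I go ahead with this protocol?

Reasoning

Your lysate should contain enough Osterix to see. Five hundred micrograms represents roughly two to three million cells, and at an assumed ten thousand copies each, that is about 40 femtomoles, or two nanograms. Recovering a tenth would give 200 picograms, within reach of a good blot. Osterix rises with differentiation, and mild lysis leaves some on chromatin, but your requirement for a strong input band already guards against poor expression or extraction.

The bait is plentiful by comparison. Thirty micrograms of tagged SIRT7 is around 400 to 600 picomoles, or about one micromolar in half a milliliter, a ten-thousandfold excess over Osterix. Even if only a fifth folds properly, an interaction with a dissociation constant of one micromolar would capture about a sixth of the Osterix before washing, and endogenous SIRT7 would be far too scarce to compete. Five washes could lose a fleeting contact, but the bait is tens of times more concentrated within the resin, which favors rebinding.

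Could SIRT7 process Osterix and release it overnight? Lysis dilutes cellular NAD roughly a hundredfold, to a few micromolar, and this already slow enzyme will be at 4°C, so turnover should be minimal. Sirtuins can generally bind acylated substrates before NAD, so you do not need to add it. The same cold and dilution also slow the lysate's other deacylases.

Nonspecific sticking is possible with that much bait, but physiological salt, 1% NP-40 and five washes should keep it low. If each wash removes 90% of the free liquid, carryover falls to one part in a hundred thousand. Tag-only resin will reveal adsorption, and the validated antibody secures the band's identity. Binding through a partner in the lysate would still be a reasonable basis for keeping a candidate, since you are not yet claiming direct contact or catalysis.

My recovery estimate, however, treats every Osterix molecule as able to bind. Is that reasonable when the bait is a deacylase? It may chiefly recognize the acylated form, and nothing in your growth medium stops cellular sirtuins from removing that modification before harvest. If just one molecule in a hundred retained it, those 200 picograms would become two, while the input lane stayed unchanged. A real substrate could vanish from your blot precisely because the cells process it efficiently.

That fraction is only an illustration, and the true dependence has to be measured. The useful test is to let the modified form accumulate in living cells, because inhibition begun at lysis can preserve only what remains.

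Add a pretreated arm before you proceed. Nicotinamide inhibits sirtuins, and 10 mM for 24 hours is a conventional first choice. Pull down from treated and untreated cultures in parallel, expressing capture as a share of the corresponding input. I cannot promise binding, but a blank from untreated cells alone would be weak grounds for removing Osterix from your list.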